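A biochemist staining a gel for hydrogenase would naturally assume that every active complex will show up. But under the few percent of hydrogen in an anaerobic chamber, a major form can remain invisible and appear only under the pure gas, probably because forms differ in how much they require.

Similarly, clusters of the enzyme CaMKII are detected by spinning them down. A moderate spin collects those of the alpha form but leaves most beta clusters suspended, probably because they are smaller or less dense. In both assays, a setting adequate for one target turns "less" into "none" for another.

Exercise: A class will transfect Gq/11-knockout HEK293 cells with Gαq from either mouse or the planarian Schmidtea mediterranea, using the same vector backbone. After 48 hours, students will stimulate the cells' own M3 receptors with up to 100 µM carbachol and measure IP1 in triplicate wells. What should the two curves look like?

Solution: One customary setting is serving two targets, and only one is known to clear its threshold. Mouse Gαq, like alpha CaMKII, should respond. The cells' native support resembles the dilute gas or gentle spin, so the planarian curve could be flat even if the protein works.

The parallels suggest turning up a single input, but they cannot supply the remedy here. Nematode Gαq can remain undetectable at high carbachol, with the chaperone RIC-8A, or with extra M3, yet respond when both plasmids are present. It may be limited by folding and coupling at once. That outcome varies between laboratories, and is only a lead for planarians.

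The class should check from the outset, using 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish. Other dishes should omit one helper or both, and each needs a counterpart lacking Gαq.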